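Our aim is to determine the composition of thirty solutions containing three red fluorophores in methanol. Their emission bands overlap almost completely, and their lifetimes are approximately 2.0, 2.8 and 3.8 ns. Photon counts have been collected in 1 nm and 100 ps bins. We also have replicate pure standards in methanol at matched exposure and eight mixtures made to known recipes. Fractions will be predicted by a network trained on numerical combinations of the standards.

The primary analysis will normalize each wavelength separately. A single factor per matrix would retain minor spectral contrasts that may not carry over to actual solutions, risking large biases invisible in synthetic validation.

1. Decays will be background-corrected and cropped to 10 ns from their peaks.
2. Standards will be divided by concentration to give P_k, then combined as M = Σ f_k P_k across all compositions, using varied replicates. Combining must precede normalization to keep the labels correct.
3. One mask will exclude dim wavelengths, identified by where fitted lifetimes begin scattering widely between replicates.
4. For every matrix, synthetic or measured, a smooth polynomial through its channel maxima will define A(λ). The network will receive X = M/A(λ), flattened, after we confirm that all decays start near 1.

Because this procedure rests on sparse evidence, both normalizations will be scored on the eight known mixtures, with attention to components wrongly predicted near zero. Brightness-corrected lifetime phasors will provide a cross-check. Reported accuracy will come from those real mixtures.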